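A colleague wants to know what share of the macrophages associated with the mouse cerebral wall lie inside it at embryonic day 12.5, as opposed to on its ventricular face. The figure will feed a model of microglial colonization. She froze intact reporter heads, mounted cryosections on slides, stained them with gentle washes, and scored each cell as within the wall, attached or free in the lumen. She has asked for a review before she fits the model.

Staining cryosections on slides is routine, but it treats her compartments unequally. Cells within the wall are held by tissue, whereas those on its face can come away and collect on the glass. Some disappear from the count and others are scored as free. The share inside the wall is therefore inflated, and colonization will look further advanced than it is. Intact heads and gentle washes cannot be trusted to prevent this. Staining uncovered floating sections is no remedy either, because it strips some stretches and spares others.

I recommend repeating the measurement with new, closely staged embryos.

1. Fix the brains, starting with 4% paraformaldehyde, and embed them in agarose without opening the ventricles.
2. Slice at roughly 500 µm on a vibratome.
3. Embed every slice a second time, after as few transfers and rinses as possible. Gently drip on agarose, trying 2–3% low-melting gel near 37°C. This matters most, because the first embedding never covered the surface now exposed.
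4. Lay on a coverslip, allow the gel to set, and lift the coverslip off.
5. Stain within the gel for CD206 and ZO-1, which outlines the surface. Try antibody incubations of one to three days, settling these, fixation and gel strength in a pilot.
6. Acquire confocal stacks clear of the cut faces. Plot signal against depth and use only evenly labeled planes.
7. Report attached cells per area and wall cells per volume, listing free cells separately. For her share, divide the number of wall cells by wall plus attached cells along the same stretch.

Bare patches, clumps or cells on the glass would warn of displacement. Validation is limited and concerns day 13.5, so she should compare reporter images taken before and after staining at her own stage. The model should wait for those counts.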